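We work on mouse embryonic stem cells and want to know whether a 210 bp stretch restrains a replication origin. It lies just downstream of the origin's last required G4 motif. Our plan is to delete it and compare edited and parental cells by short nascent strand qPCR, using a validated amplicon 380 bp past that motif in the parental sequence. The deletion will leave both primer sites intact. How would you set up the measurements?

Nascent strand readings arise from newly initiated DNA that covers your amplicon, so they can reflect its position as well as origin activity. Your deletion will bring it from 380 bp to 170 bp downstream of the motif, counting 3′ along the G-rich strand.

For a shortened β-globin origin at one locus in chicken DT40 cells, an approach of just under 200 bp roughly doubles the signal. That effect is not established for mouse origins, so measure it in your cells instead of dividing by two.

Design another pair about 210 bp further into the flank, restoring the 380 bp distance in the edited allele. Calibrate each pair on genomic DNA from the corresponding line, so that efficiency differences cannot imitate a position effect. Then run the old and new pairs on one nascent strand preparation from the edited cells. A gap larger than replicate scatter tells you that amplicon choice affects your comparison.

To decide whether the stretch restrains the origin, compare the new pair in edited cells with the old pair in parental cells.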